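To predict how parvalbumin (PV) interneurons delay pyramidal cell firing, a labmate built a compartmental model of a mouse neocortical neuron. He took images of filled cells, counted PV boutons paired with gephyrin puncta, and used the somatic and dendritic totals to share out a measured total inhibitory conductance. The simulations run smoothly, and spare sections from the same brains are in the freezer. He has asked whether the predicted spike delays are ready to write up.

They should wait, because the model probably puts too little inhibition on the soma. Gephyrin is undetectable at something like one in five to one in three somatic PV synapses, compared with one in ten on dendrites. With missed fractions s and d, his soma/dendrite ratio is the true one multiplied by (1 − s)/(1 − d), leaving it about a tenth to a quarter low. Since total conductance is fixed, whatever the soma loses is handed to the dendrites, where it acts differently on spike timing.

The essential repair is to recount without demanding gephyrin.

1. Stain spare sections containing filled cells for PV, VGAT and GABA-A receptor α1.
2. Count VGAT-containing PV boutons that touch the cell and come within 0.15 µm of an α1 punctum on its surface, measuring between edges in 3D. Touch alone would admit boutons serving neighbors.
3. Choose size and brightness cutoffs from background, and repeat with nearby values.
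4. Displace the receptor image to estimate the chance count, F, in each compartment.
5. Find the detection rate, p, separately for soma and dendrites, using synapses recognized independently of α1, preferably by electron microscopy. This receptor's coverage has not been established.
6. Convert each confirmed count C to N = (C − F)/p, scaling sampled regions to the whole compartment. Give the soma the fraction N_soma/(N_soma + N_dendrite) of the conductance.
7. Simulate with total contacts, confirmed contacts and corrected counts, and report whether the delays change.

He should not simply multiply his old counts by a borrowed factor. The approximate losses above have a thin basis, and gephyrin coverage varies between cells. Step 6 also assumes equal strength per synapse. Boutons without gephyrin tend to be smaller and their function is untested, so he should vary somatic synaptic strength and present a range of delays.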